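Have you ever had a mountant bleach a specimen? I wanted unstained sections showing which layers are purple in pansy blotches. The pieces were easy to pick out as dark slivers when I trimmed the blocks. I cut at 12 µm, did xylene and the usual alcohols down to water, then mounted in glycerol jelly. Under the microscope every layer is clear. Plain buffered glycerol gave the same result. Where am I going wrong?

I have no bench experience, but I doubt it's the mountant. The likeliest loss is during dewaxing and the alcohols down to water, which dissolve anthocyanin. Petal pigment can survive into wax, as it does in snapdragon, and your dark slivers suggest yours did, though they could be browned tissue. Neutral mountants can also fade any surviving pigment.

Examine a dry, unfloated section still in wax under brightfield. If it's purple, photograph it now, as that may be all you need. For a permanent slide, try attaching sections without water, dewaxing in xylene and mounting directly in DPX, though the colour may not survive. If it's clear or brown in wax, the pigment was lost earlier or is too dilute at 12 µm. To check for pH fading, add 1% HCl to a glycerol slide and look for pink.

If wax sections fail, I'd switch to fresh petals, hand sectioned in split carrot with a wet razor. Aim for 50 to 100 µm to keep cells intact, mount in water and photograph immediately. Expect purple in the epidermis.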